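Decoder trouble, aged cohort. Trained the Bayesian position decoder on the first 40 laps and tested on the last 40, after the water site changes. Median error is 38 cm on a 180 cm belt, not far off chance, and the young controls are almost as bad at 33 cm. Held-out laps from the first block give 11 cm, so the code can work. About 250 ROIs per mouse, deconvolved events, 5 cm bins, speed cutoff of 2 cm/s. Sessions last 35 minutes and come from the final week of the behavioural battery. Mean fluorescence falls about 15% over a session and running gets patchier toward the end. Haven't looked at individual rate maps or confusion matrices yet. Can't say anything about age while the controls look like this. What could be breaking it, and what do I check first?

Most likely the map changes when the water moves, so the decoder is trained on one map and tested on another. CA1 fields can follow the reward or remap. That fits both groups failing despite 11 cm within the first block. If the battery included this task on another belt first, reward following may dominate even though the current belt is familiar. That effect varies between labs, so check for it in your data.

Plot the confusion matrix for each young mouse first. A band offset by the reward displacement means fields followed the water, two bands suggest mixed belt and reward coding, and a smear means remapping or poor signal. Then cross-validate within the last 40 laps. Error near 11 cm shows the late data are fine, and rate maps sorted by first-block peak will show which cells moved.

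If that block also decodes badly, suspect disengagement next. Keep laps with steady running and anticipatory licking, and try a 5 cm/s cutoff. After that, compare early and late mean images for axial drift, drop cells that fade, and use a rolling baseline. A 15% dimming alone is unlikely to do this. Error plotted by lap helps too, since remapping should begin at the switch while drift and satiety build gradually.

For the age comparison, use within-block error with matched cell counts, laps and speeds, and treat cross-block transfer as a separate result, comparing mice with the same belt and reward history. If it remains ambiguous, run a session without moving the water.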